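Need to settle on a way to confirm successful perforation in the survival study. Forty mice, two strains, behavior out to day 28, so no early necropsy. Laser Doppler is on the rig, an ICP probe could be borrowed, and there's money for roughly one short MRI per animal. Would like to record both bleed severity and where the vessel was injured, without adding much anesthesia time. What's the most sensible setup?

I'd borrow the ICP probe to confirm perforation during surgery and use the one MRI at about 24 hours for bleed severity. Neither reliably shows where the vessel was injured, so that needs a separate check.

ICP adds roughly 10 minutes with practice. Place the probe epidurally, in shams too, and record baseline, peak and the value at five minutes. Expect an abrupt rise from around 5 mmHg to 30 or more, and fix your inclusion threshold beforehand. Run Doppler alongside, remembering that flow also falls with simple occlusion.

For MRI, allow about 15 minutes under isoflurane for T2* to grade blood and T2 for infarcts and ventricular size. Keep timing identical across groups, and have it scored blind.

For location, record filament depth and the thickest clot, but treat both as clues only. In C57Bl/6 mice the filament usually seems to exit at a carotid bend just inside the skull, so resistance doesn't mean you've reached the bifurcation. The site probably varies with strain or filament size, with unknown effects on outcome. If you can add three to five mice per strain, advance your filament about 2 mm beyond resistance just after euthanasia, leave it in place, and trace it from the carotid canal to its exit. Necropsy any early deaths too, checking the whole intracranial carotid and ACA and confirming the breach histologically, since day 28 tissue is unlikely to tell you.

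If the probe falls through, Doppler plus MRI is a sound alternative with shorter surgery. If scanning falls through, ICP alone confirms the bleed and gives a rough severity measure.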